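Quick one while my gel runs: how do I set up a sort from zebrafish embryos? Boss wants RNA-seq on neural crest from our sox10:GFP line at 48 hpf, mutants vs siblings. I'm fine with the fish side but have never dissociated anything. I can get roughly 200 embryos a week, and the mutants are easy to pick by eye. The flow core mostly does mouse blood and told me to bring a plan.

I'd pool 30 to 50 embryos per genotype and collect four replicates on separate days, sorting mutants and siblings together. Do one practice run for yield.

Dechorionate, anesthetize and deyolk by pipetting in calcium-free Ringer's. Digest in 0.25% trypsin-EDTA with 4 mg/mL collagenase at 30°C, pipetting frequently until the clumps disappear, usually 10 to 20 minutes. Quench with 10% FBS, spin at 400 g for five minutes, and filter (40 µm) in cold PBS with 1% BSA.

Ask for a 100 µm nozzle and DAPI-negative, GFP-positive singlets. Bring nontransgenic embryos for gating, since pigment cells autofluoresce. Sort 5,000 to 10,000 cells into 350 µL RLT for low-input libraries.

Check your line's expression first, because sox10 also labels otic epithelium and oligodendrocyte lineage cells, which will come along.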